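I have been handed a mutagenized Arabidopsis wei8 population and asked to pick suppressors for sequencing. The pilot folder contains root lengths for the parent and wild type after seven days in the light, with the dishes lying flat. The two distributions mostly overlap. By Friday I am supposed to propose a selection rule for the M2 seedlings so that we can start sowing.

I cannot select suppressors of a defect I cannot see. Any length cutoff from this pilot would mostly collect vigorous, unsuppressed seedlings, and we would waste the sequencing. Flat, continuously lit plates let wei8 look almost normal.

My main decision is therefore to screen on vertical plates, with three days of darkness and then four of continuous light. That should give the parent disoriented roots and degenerating meristems, despite its intact TAR2. I should not mistake that severity for a second mutation in our stock.

I will repeat the pilot first. Wild type and wei8 go in a row on the surface of replicate MS plates containing 1% sucrose and about 1% agar. They get three days at 4°C and two hours of light, then the dark and light periods at about 22°C, upright throughout.

On day seven I will photograph them undisturbed, trace root lengths, and divide each root's downward base-to-tip distance by its length. This vertical growth index is one for a straight descent. Confocal imaging after propidium iodide staining will give me meristem sizes and the fraction degenerated.

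I particularly need to know how often wei8 looks normal anyway, because those seedlings would be false hits. The vertical effect rests mostly on one laboratory's pictures, so I cannot assume full penetrance. If separation is poor, I will try other combinations of orientation and lighting on the controls and keep the best.

Only then will I set a cutoff and sow the M2, with both controls on every plate. I will save seedlings with long, downward roots and retest their progeny, including the meristems. Altered transport or signaling might also suppress the defects, so any claim of restored production needs auxin measurements from roots grown the same way. Lines that pass the retest go for sequencing, with orientation and light history attached to every image.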